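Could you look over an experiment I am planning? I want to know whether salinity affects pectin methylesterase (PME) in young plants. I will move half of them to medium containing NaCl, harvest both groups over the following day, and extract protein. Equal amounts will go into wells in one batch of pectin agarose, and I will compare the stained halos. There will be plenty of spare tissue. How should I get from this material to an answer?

Your plants will grow in different salt conditions, but their enzymes will all be assayed in the same one. That measures extractable activity only. In Arabidopsis seedlings, 100 mM NaCl leaves this activity without detectable change, yet soluble pectin gives stronger de-esterification signals, and the same salt added to the gel strongly raises measured activity. Salt may stimulate existing enzyme until extraction removes the stimulus. It could instead make de-esterified pectin easier to extract and help enzyme diffuse through the gel.

Keep your comparison and add two measurements.

First, divide one untreated extract between a gel supplemented with 100 mM NaCl and a gel supplemented with water. Make both from 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Load 5 µg protein in matched buffer volumes, with boiled extract on each gel. Incubate overnight at 37°C, stain and compare halo areas. A difference shows that your assay responds to salt.

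Second, examine the wall, even if those halos match. Prepare alcohol-insoluble residue from both groups. Boil 2–3 mg in 250 µL water for 1 h, repeat, and pool each sample's supernatants. Dot-blot 5 µg sugar alongside controls de-esterified in Na₂CO₃ at pH 11. Probe with the calcium-dependent antibody 2F4 in 20 mM Tris-HCl at pH 8.2, 0.5 mM CaCl₂ and 150 mM NaCl, and back it with LM18 or JIM5. Do not depend on LM19 or LM20, which show little or no response. Stronger dots describe this soluble fraction and cannot give you overall methylesterification.

The pattern is not established outside Arabidopsis, so for another species these measurements are also your check on whether it applies. Reserve the spare tissue for blots, and make no claim that salt has no effect until you have read them.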